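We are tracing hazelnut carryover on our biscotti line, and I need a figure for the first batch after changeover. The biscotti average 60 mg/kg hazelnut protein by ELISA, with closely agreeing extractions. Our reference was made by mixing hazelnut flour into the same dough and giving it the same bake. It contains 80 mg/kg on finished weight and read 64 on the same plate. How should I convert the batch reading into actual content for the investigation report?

Use the ordinary correction. A single reference can mislead when it is far more concentrated than the sample, because recovery from baked food can fall by about half at a few mg/kg. That would call for references baked at trace levels. Your sample reads 60 and your reference reads 64, however, so you have already measured recovery at essentially the level you need. Recovery is 64/80 = 0.80, and the batch contains 60/0.80 = 75 mg/kg hazelnut protein. Report that value with your usual measurement uncertainty. No further reference bakes are needed.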